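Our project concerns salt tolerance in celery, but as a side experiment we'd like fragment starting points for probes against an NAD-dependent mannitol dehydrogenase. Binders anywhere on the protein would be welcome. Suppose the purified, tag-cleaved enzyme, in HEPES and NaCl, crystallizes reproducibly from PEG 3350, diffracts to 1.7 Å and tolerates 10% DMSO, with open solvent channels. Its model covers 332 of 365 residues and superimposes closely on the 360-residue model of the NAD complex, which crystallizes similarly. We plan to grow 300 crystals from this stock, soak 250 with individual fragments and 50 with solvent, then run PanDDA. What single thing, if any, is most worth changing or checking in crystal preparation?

We have reproducible crystals, 1.7 Å diffraction, DMSO tolerance and open channels, so the usual obstacles to soaking are dealt with. Fifty solvent soaks should give PanDDA an adequate ground state, and they share any changes that DMSO causes in the fragment soaks. With the tag removed and a single protein stock, we also have little reason to expect tag artefacts or batch differences.

Now we compare the two models. Ours lacks 33 residues and the NAD complex lacks five, so about 28 more become visible with cofactor. Close superposition tells us that the shared core is the same, but says nothing about residues absent from one model. Proteolysis or different packing could explain the gap, although similar crystallization and the familiar behaviour of dehydrogenases make ordering by NAD the simpler reading. We are inferring that these residues lie around the cofactor and substrate cleft, since the counts alone do not locate them.

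Does that matter if we welcome binders anywhere? We would still find sites on the rigid core, but those should be present in both forms. Pockets built from the mobile segments would be largely missing from our present crystals, and a weak fragment can rarely pay the energetic cost of ordering them. PanDDA cannot recover binding to a pocket that never forms.

Against that, adding NAD occupies a site that could itself bind fragments. However, the cofactor site resembles those of many other dehydrogenases, making it a less attractive source of selective probes. In exchange we would gain a nearly complete protein and probably a properly formed substrate pocket beside the nicotinamide, at little cost because the complex already crystallizes similarly.

Screening the stock as it stands risks missing some of the most useful sites, so we should add saturating NAD and grow the crystals as the complex. We should keep the same NAD concentration in all fragment and solvent soaks, so that variable washout does not masquerade as a binding event.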